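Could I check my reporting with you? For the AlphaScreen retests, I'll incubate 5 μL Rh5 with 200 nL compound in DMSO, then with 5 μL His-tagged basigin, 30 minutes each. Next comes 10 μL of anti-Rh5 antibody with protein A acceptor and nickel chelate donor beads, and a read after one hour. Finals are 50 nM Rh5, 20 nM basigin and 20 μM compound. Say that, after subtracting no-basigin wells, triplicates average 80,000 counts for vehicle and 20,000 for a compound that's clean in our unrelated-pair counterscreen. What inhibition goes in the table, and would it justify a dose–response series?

Let me start with the arithmetic. You've already subtracted the no-basigin background, so the compound leaves 20,000 out of 80,000 counts, or a quarter of the binding-dependent signal.

Could the DMSO account for some of that loss? You're putting 0.2 μL into about 20 μL, which is 1% at the read, a level that AlphaScreen generally tolerates well. It's higher earlier on, just under 4% with Rh5 alone and about 2% once basigin goes in, but the beads aren't present then, and most folded proteins cope with that for half an hour. More to the point, the solvent would have to differ between the wells you're comparing to create apparent inhibition. Your vehicle wells get the same 200 nL and the same incubations. If DMSO took, say, a tenth off the signal, it would take a tenth off both numbers and leave the ratio where it is. So the solvent doesn't explain the drop or call for a correction.

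That leaves the effect with the compound. If it were quenching singlet oxygen, absorbing the light or generally disrupting the beads, it should also have lowered the signal from your unrelated pair, and that counterscreen is clean. A fourfold drop is also far beyond ordinary well-to-well scatter in this kind of assay.

For choosing concentrations, a simple curve with a slope of one and complete inhibition at the top would put the IC50 at roughly 7 μM. That's only a planning estimate from one point, but it suggests ten threefold dilutions starting near 100 μM, solubility permitting, with DMSO held at 1% throughout.

I'd enter 75% inhibition at 20 μM, with the spread of your triplicates, and yes, it justifies a dose–response series.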